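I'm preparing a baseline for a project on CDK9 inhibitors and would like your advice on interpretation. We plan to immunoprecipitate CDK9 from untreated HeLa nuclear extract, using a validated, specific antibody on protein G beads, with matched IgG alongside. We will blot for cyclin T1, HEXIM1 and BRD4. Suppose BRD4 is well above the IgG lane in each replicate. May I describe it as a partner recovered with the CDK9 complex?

Yes, that is the right description. BRD4 has a C-terminal motif that recruits CDK9-cyclin T, and stable partners travel with the protein being captured.

Calling BRD4 a passenger becomes risky when the bait is an immobilized kinase inhibitor. Chemically diverse inhibitor beads enrich BRD2, BRD3 and BRD4 together, and LY294002 binds the first bromodomain of BRD4 directly. On such beads, finding CDK9 in the same eluate doesn't tell you how BRD4 got there. Your bait, however, is a specific antibody. The beads carry no small-molecule ligand for a bromodomain to bind, so separate competitions with a BET inhibitor and MgATP aren't needed for your claim.

Run the immunoprecipitation as planned. Use equal amounts of extract and antibody for the CDK9 and IgG samples, wash them identically, and load an input lane. Confirm that CDK9 itself is recovered, with cyclin T1 as your positive control for an intact complex. If BRD4 reproducibly exceeds the IgG signal, report that it co-immunoprecipitates with CDK9 as a complex partner.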